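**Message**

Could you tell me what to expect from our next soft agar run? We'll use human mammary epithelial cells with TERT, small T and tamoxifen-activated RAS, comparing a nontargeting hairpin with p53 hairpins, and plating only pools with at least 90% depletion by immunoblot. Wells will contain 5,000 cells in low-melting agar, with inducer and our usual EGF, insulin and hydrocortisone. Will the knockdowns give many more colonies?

**Reply**

People usually ask first about weak knockdown, but your immunoblot cutoff deals with that.

What catches my attention is that conditions chosen for easy growth are also serving as the test. When a pathway needs an additional cue, leaving that cue out makes its contribution look small. Some harmless Vibrio strains, for instance, take up little DNA with one regulator switched on, yet do far better when a second, probably scarce, is supplied too.

For you, induced RAS is the first input, and a spell of deprivation may be the second that brings p53 into action. Without it, I wouldn't count on a large difference, and you might wrongly decide that p53 is no barrier to transformation.

Specifically, an unbroken supply of EGF, insulin and hydrocortisone can let your nontargeting cells form numerous colonies with p53 intact. Add a second set of wells, using washed cells and leaving those three out of the base, cell layer and overlay. Keep inducer in all of them. Bring the supplements back at their usual concentrations in the day 3 feed, continue feeding with inducer every two to three days, and count at about three weeks. In that set, expect few control colonies and substantially more from the knockdowns.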